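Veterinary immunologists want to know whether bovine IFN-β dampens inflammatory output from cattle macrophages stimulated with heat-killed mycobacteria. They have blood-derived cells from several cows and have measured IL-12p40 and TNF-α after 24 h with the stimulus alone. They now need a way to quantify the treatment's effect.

Each reading combines the cow's baseline responsiveness with whatever interferon has done before and during stimulation. Write it as Y(h) = A × F(h), where A is stimulus-only output and h is the hours of pretreatment. Dividing by matched wells from that cow isolates the effect: F(h) = Y(h)/A.

One value would suffice if F were constant. However, in mouse macrophages infected with M. tuberculosis, F for both cytokines is below one near h = 0 and above one at 8–12 h. IL-10 increases on both schedules, so its induction cannot fix the direction. This pattern has limited support and needs checking in cattle.

Therefore, set h to 0, 2, 4, 8 and 12, stimulating and harvesting together with consistent washes. Measure IL-10 and IL-1β alongside. Estimate any crossing of one across independent preparations, requiring suppression at zero before declaring reversal.

Blocking IL-10 changes A, so compare F using separately blocked controls. Removing the type I IFN receptor also changes A, which F has divided out. That intervention consequently needs its own experiment.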